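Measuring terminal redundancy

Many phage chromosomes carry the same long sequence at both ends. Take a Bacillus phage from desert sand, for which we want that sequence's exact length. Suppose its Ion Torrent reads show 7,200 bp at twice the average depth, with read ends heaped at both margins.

Most people would measure between the heaps. In these phages, however, even a dominant, recurring Ion Torrent peak can fall about 75 bp inside the true end, so 7,200 bp is a likely minimum.

The ends are placed by run-off Sanger sequencing of virion DNA. Prime outward from within the repeat, 150–250 bp from each heap. Find where the signal roughly halves and Taq adds an untemplated A, and take the preceding base as the terminus. Do this at both ends, and report the length those two bases define.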